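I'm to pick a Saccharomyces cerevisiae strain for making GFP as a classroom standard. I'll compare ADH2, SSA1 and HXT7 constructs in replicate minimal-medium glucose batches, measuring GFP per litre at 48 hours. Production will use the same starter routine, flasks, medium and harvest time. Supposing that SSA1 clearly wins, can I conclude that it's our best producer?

I'm using a test to predict later performance, which can fail when the cells have different pasts. Pseudomonas briefly held in buffered saline, for instance, forms fewer colonies on triclosan agar, for reasons unknown. Likewise, ADH2 looks excellent in ethanol-grown yeast, yet gives around thirtyfold less after a glucose batch's diauxic shift.

That error needs the tested cells and the producing cells to have lived differently. Mine won't have: each comparison flask is effectively a production run, glucose exhaustion included, and I'm measuring the product itself. A clear win would make SSA1 the best of these three for our 48-hour batch. I'd take the result at face value and start production.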